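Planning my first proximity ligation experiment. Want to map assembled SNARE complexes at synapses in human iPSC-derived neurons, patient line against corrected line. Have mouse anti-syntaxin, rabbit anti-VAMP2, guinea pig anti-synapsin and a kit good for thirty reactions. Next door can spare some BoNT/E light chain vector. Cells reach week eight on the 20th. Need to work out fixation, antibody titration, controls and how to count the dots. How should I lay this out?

I'd run a small pilot before comparing lines, and treat the readout as syntaxin/VAMP2 proximity. PLA reaches roughly 40 nm, so unassembled neighbours in a crowded bouton also give dots. Don't use BoNT/E as your negative control. It cleaves SNAP-25 and lets post-fusion complexes clear, but syntaxin and VAMP2 can stay associated in boutons, possibly as binary complexes. Synaptic dots may therefore survive complete cleavage, so a drop supports assembly dependence, but no change is inconclusive.

Before the 20th, titrate by ordinary immunofluorescence on spare neurons, trying 1:250 to 1:2000, and choose the most dilute clean staining. Check the epitopes, since those within SNARE motifs can be hidden by assembly. Fix in 4% paraformaldehyde with 4% sucrose for 15 minutes at room temperature, quench with 100 mM glycine, permeabilise in 0.1% Triton for 10 minutes and use the kit's blocker. Incubate primaries overnight at 4 °C.

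Spend six reactions on the pilot: three dilutions of the pair, each primary omitted in turn, and synapsin alone with both probes to catch cross-reactivity. Aim for separate, countable dots, diluting further if they merge. Use eighteen for both lines, with and without toxin, across three differentiations (twelve), plus a primary-omitted negative for each line and differentiation (six). That leaves six for repeats or VAMP2 knockdown, the better specificity control.

If the vector is lentiviral, transduce about a week before fixing, give untreated wells a matched control vector, and confirm cleavage by blotting sister wells. Draw a hydrophobic barrier to keep reactions near 40 µl, and never let them dry.

Acquire confocal stacks with identical settings, blinded, about ten fields per coverslip. Count dots within a synapsin mask and report dots per synapsin punctum, using a rotated mask to estimate chance overlap. Count along the axon between boutons too, where any toxin effect should be clearer, though you'll need to confirm that for PLA in your cells. Your n is the number of differentiations. Stain sister coverslips for both proteins, since different expression alone changes counts.

If toxin makes no difference, compare SDS-resistant complexes in boiled and unboiled lysates, lysing directly in SDS to limit assembly after lysis.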